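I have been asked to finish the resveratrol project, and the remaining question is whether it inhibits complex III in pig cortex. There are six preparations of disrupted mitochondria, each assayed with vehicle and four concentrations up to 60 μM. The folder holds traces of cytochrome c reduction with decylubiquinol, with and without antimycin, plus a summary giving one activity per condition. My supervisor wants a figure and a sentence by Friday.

Each summary value is a difference, and a difference can shrink from either side. If the total stayed at 80 units while the blank climbed from 8 to 26, I would calculate a 25% loss with no slowing of the overall reaction. Resveratrol is redox-active and could compete for the enzyme's substrates, so even at matched doses I cannot assume the background is equal with the enzyme running and blocked.

My main job is therefore to learn which rate changed. I will extract initial slopes for the total, T, and the antimycin cuvette, B, then compute S = T − B throughout. Within each preparation I will take changes from vehicle, giving ΔS = ΔT − ΔB, and put confidence intervals on all three across preparations. Friday's figure will show T, B and S against concentration on one absolute scale.

If T drops and B stays level, I have support for inhibition. If B climbs under a level T, I suspect interference, and if they converge from both sides I may have both. I must not call T level when its interval is wide.

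Any climb in B sends me back to the bench to mix resveratrol with cytochrome c, quinol, and the pair, all without mitochondria. Seeing nothing would not rule out a route requiring mitochondrial material. I also want oxygen consumption measurements, because side chemistry could mask a real block.

Tens of micromolar may be enough to cause trouble, but the evidence is thin, so I need my own threshold. Any ferricyanide assay of complex I needs checking too, since resveratrol can drive enzyme-free NADH oxidation there.

With flat B and clean controls, the existing summary stands. If background accounts for the loss, my sentence will be: "The sensitive rate declined because the antimycin-insensitive rate increased, suggesting nonspecific electron transfer without establishing inhibition."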